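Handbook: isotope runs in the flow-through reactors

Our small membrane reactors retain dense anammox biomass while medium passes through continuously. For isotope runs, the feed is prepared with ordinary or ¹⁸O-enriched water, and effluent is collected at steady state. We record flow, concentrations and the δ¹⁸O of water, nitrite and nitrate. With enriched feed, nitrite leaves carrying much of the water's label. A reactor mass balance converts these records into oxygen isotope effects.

A quick combined fit could misreport rapid nitrite–water oxygen exchange as fractionation, with an error that grows with labelling.

1. Run triplicates at four feed levels (unlabelled, +25, +55, +110‰), because intermediate levels separate trends from scatter.
2. Solve each run individually, since merging runs blends in any bias.
3. Graph all estimates against water δ¹⁸O, which cannot change a true isotope effect. Include nitrate's composite effect, ⅔εoxidation + ⅓εwater, which can be precise yet biased.
4. Merge runs only when the graphs are flat. A persistent slope signals model uncertainty, so report its range.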